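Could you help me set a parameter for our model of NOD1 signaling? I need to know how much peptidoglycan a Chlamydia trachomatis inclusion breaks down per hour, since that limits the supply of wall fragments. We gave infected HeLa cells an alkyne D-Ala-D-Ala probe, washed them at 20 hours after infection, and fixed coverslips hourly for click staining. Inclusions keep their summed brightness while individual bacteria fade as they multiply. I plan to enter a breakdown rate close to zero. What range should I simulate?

Measure that rate again before simulating, because it could be roughly an order of magnitude faster than the fading suggests. Probe retained after washing can keep entering the wall. Label then follows dL/dt = I − kL, and your totals stay level whenever incorporation, I, balances loss. Excess unlabeled D-Ala-D-Ala will not reliably stop this.

1. Confirm that 125 µM MP265, a reversible MreB inhibitor, prevents labeling when added with the probe.
2. Pulse, wash, and chase in MP265, vehicle, or excess D-Ala-D-Ala. Fix at 0, 5, 15, 30, 45 and 60 minutes, then hourly.
3. Move spare inhibited wells into medium without drug or probe after one hour. Fix 30 and 60 minutes later. Returning fluorescence reveals a reservoir.
4. Fit background-subtracted inclusion totals under MP265 to L(t) = A·exp(−kt) + C.
5. Check viability and a bacterial counterstain, and repeat with 75 µM A22, which is more toxic.

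Build your range around k, with generous margins, since arresting synthesis may alter degradation. Treat the fraction of fragments reaching NOD1 as a separate unknown.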